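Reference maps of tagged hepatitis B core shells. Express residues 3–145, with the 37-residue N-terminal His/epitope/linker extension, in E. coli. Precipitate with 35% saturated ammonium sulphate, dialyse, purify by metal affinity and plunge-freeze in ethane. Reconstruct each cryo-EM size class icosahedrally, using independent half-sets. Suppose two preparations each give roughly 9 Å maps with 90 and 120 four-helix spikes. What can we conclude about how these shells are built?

The hepatitis B core protein is largely helical and assembles as a dimer. Each subunit contributes a long helical hairpin, and two hairpins pack together into a four-helix bundle that projects from the shell as a spike. Counting spikes therefore counts dimers. An icosahedral shell contains 60T subunits, where T is the triangulation number, so it should carry 30T spikes. At roughly 9 Å, long helices begin to separate into rods, which is enough to recognise the bundles, although side chains remain invisible.

One might wonder whether imposing icosahedral symmetry has simply produced the expected architecture. Averaging does force the map to be symmetric, and both half-sets share that assumption. However, it does not dictate the number of spikes in each asymmetric unit or their internal structure. Particles with a substantially different arrangement would average into smeared density, rather than giving distinct four-helix bundles in two separate preparations. Occasional defects could be hidden, but they would not alter the count for the regular shells.

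We can therefore conclude that the tagged protein forms two shells from the same dimeric building block. The smaller has 90 dimers, or 180 subunits, in a T=3 lattice. The larger has 120 dimers, or 240 subunits, in a T=4 lattice. These contain three and four quasi-equivalent subunit positions respectively, with small adjustments in the contacts between dimers accommodating the difference in curvature.

Both are the familiar forms of recombinant core particles. Residues 3–145 are thus sufficient for assembly without the arginine-rich C-terminal domain, and the 37-residue extension is compatible with both lattices and with the normal spike fold. The maps are suitable references for the overall architecture of the tagged shells.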